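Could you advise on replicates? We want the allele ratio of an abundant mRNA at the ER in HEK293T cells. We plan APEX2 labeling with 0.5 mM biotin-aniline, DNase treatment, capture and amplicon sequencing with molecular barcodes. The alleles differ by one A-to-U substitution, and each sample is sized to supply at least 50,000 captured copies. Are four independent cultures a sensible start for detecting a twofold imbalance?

Genomic DNA could distort the ratio, but your DNase step deals with that. What catches my eye is a concentration carried over from protein work, since a dose suited to one target can recover another poorly. For RNA, 0.5 mM biotin-aniline does yield less than 5 mM.

To change your answer, though, that shortfall would have to favor one allele or leave too few molecules to count. Two nearly identical RNAs in the same place should be tagged alike, so the fraction recovered cancels in their ratio. With 50,000 copies, counting error in the allele fraction is well under one percentage point.

Go ahead with four cultures at 0.5 mM. Collapse reads by barcode, calculate one log ratio per culture, and report the mean with its confidence interval.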